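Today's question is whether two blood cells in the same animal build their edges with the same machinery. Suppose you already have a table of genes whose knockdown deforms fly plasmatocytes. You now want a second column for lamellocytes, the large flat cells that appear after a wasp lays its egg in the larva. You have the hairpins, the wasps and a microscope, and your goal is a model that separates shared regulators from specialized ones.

Your model depends on believing the negatives, so fill that column using Tep4-Gal4. We call it a progenitor driver, yet it also works in lamellocytes. The tempting choice, atilla-Gal4, starts later and, judging by reporters, is weaker, so surviving protein could masquerade as specialization. Establish that the assay works with frl, Rac2 or Cdc42 RNAi, which turns lamellocytes into stars. Your plasmatocyte favorites, WAVE and Arp2/3, will leave them looking ordinary. Depletion is unverified for most targets, so stain for the protein. It should fade from lamellocytes while neighboring plasmatocytes keep it.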